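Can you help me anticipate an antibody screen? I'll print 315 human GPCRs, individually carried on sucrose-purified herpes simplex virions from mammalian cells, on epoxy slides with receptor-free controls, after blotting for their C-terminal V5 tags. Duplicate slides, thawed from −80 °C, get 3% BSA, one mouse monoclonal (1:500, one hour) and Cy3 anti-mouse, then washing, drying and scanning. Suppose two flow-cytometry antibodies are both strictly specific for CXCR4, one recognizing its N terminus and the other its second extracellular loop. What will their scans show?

Let's compare a CXCR4 spot with the cells these antibodies normally stain. The V5 blot shows that receptor is present, but could it be misfolded or inverted? Mammalian synthesis and viral budding keep it in a membrane with its N terminus and extracellular loops facing outward. Freezing and printing may damage some copies, particularly a conformational loop epitope, but most would have to be lost to erase binding. The final drying comes after staining.

Now let's compare it with the other spots. Herpes simplex carries an Fc receptor, gE/gI, which could give background that varies with virion loading and subtracts imperfectly. However, it binds mouse IgG poorly, and a secondary-only slide would reveal any binding by the Cy3 reagent, mainly a concern if it is rabbit-derived. Virions could also pick up endogenous CXCR4 from producer cells, but that would have to rival the virally overexpressed receptor to obscure the result, which is unlikely.

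We should expect both scans to show CXCR4 spots clearly above the other 314 receptors, which should sit near the receptor-free controls. Brightness may differ with affinity, antibody concentration and epitope preservation, but both antibodies should look specific.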